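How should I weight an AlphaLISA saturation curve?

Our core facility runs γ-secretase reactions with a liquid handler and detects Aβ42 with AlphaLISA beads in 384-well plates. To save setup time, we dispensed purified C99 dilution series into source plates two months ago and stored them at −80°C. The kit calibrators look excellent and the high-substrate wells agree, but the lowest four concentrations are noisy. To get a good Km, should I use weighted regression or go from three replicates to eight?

Neither will remove a bias in those wells, and your stored source plates could be causing one. C99 kept frozen, especially for more than a week, can give erratic low-substrate readings while working well at saturation. Aβ aggregates, possibly containing C99, are thought to bring donor and acceptor beads together and add signal. Synthetic calibrators do not behave this way.

This comes from one laboratory's qualitative observations, and the mechanism is inferred. AlphaLISA relies on bead proximity just as AlphaScreen does, so take the same precautions and check your own wells.

1. Most importantly, replace the stored plates with C99 purified for each run. Have the robot ready to start reactions the moment you have eluted, neutralized and quantified it. Put any conditions you want to compare in that run.
2. Get the enzyme ready in parallel. Solubilize membranes in fresh 1% CHAPSO, dilute, and give them two to three hours at 37°C. The reactions should contain 0.25% CHAPSO.
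3. Pick the incubation from a time course that allows for the roughly 30-minute Aβ42 lag. Do not leave finished plates queuing for the reader.
4. Program dilutions that leave under 5 nM C99, and add matching C99 to the calibrators, since it competes for an N-terminal antibody. If Aβ42 ends up below your kit's linear range, dilute less and recalibrate at that C99 concentration.
5. Spend your spare wells on serial dilutions of real reactions, especially the lowest four. A further twofold dilution should halve the calculated concentration, within replicate error. If no dilution range behaves proportionally, rerun with fresh substrate. Any frozen stock must pass this test before you rely on it.
6. Fit the passing data to v = Vmax[S]/(Km + [S]) and report an apparent Km for Aβ42.

Your remaining plates may still serve for activity checks at saturating substrate.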